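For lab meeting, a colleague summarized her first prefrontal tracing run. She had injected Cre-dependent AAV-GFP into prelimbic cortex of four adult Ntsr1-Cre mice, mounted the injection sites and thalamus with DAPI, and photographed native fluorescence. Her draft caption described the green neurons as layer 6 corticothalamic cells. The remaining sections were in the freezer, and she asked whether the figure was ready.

The caption is premature, because it infers cell identity from the mouse's name. That inference is reasonable in motor cortex, but laboratories get conflicting outcomes in prefrontal cortex. Her description fits a line listed as GN209, which can label mainly layer 6 with some scattered layer 5 neurons. GN220 can instead label only a limited layer 5a population that richly supplies the nucleus accumbens, a region she never mounted.

She should trace the stock to its founder and report it. Since it is untested whether founder accounts for the two outcomes, she also needs to thaw those sections.

GFP immunostaining will reveal fine axons and cell bodies that native fluorescence missed. Calbindin and Ctip2 will bracket layer 5a from above and below, and FoxP2 will locate layer 6. She should then tally cells per layer and show accumbens beside mediodorsal thalamus for every mouse, reading any empty thalamus in light of that tally. Retrograde tracing would confirm the target. The caption can then name the population she actually labeled.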